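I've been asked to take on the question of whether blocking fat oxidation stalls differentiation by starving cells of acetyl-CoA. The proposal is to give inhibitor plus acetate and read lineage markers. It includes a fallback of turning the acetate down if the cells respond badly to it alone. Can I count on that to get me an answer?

A rescue supplement can lower the very markers I want it to restore. Acetate and citrate both do at 5 mM in mouse airway cells, and fixing the pH doesn't prevent it. If I simply used that dose, I might read a hidden rescue as no shortage.

Other labs' experience is mixed, so I need to look for myself: three independent cultures, each with day 0, acetate, inhibitor, both, and a vehicle matching pH and sodium. Metabolites can wait.

If acetate hurts, going lower is the sensible first move. But I could lose the benefit as quickly as the harm. I'd have to redo the rescue at a gentle dose and then show that it still refills acetyl-CoA.

So I want a second route. Blocking SLC25A1 or ATP citrate lyase restricts cytosolic acetyl-CoA and can cost airway cultures their cilia. Would it copy my defect? I won't believe a no until histone acetylation has dropped and I've tried knockdown or BMS-303141.

I'll start with acetate alone and order the knockdown reagents now.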